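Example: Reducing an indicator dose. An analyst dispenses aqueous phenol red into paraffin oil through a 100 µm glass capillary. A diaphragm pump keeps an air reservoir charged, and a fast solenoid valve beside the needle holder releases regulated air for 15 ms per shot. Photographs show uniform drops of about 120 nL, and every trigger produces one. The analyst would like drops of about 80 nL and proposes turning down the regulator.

Lowering the pressure is the right first move. It can backfire when each pulse starts a pump from rest, apparently because pressure builds too slowly to overcome the meniscus consistently. Such rigs make their smallest drops with brief pulses at full power. Here, however, the reservoir is already pressurized when the valve opens, so motor start-up plays no part. Reduce the regulator setting gradually, measure several drops at each step, and compute V = πd³/6. Stop near 80 nL and confirm that every shot still fires.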